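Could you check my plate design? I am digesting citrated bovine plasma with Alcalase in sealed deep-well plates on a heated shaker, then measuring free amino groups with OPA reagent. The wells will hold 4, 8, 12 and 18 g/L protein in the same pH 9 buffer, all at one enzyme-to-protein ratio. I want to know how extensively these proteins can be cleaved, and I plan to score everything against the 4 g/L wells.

Dialyse the plasma before filling the plate. Its small solutes can suppress hydrolysis by about a third even at low loading, so your reference wells may understate what the proteins can reach. Dilution leaves the amount of solute per unit of enzyme unchanged.

Use a membrane near 14 kDa and cold distilled water, changing the bath until its conductivity stays around 1 µS/cm. Remeasure protein, then recalculate dilutions and enzyme doses. Evidence beyond one plasma source is lacking, so include untreated wells at 4 and 18 g/L to measure your own gap.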